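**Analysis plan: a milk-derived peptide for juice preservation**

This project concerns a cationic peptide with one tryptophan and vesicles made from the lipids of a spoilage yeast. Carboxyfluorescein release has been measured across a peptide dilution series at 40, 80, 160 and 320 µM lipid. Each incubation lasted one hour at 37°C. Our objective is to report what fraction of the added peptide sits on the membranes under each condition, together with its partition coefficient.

**Primary measurement.** Binding will come from tryptophan spectra of dye-free samples matching the leakage incubations in concentrations, buffer, temperature and time. We will excite stirred samples at 280 nm and subtract vesicle blanks.

**Calculation.** A peptide standard in buffer will be fitted with one log-normal band. Samples will be fitted with that band, changing only its amplitude, plus a freely varying bound band. Free peptide F equals the standard's concentration times the sample-to-standard free-band amplitude ratio. For total peptide P and lipid L, we will report the bound fraction (P − F)/P and K = (P − F)W/(LF), where W is 55.3 M. We will interpolate between conditions, since K may rise and fall with either concentration.

**Acceptance.** We require a blue-shifted bound band, a bound fraction between zero and one, and no aggregation by dynamic light scattering.

**Role of leakage.** Equi-activity coefficients will be labelled apparent regardless of fit quality, because they can exceed spectral ones severalfold and overstate binding. That expectation rests on little evidence, so we will compare both estimates without rescaling either.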